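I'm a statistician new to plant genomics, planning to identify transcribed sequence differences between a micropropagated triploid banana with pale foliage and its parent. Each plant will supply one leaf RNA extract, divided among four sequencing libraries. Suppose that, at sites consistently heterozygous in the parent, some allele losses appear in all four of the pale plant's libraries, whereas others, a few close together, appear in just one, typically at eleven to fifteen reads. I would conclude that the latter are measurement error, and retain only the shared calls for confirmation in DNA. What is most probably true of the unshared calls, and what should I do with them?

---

Micropropagated bananas can be chimeric, so a real allele loss might occur in only part of a plant. That could explain disagreement between leaves, but these four libraries come from one extract. Any mixture of cell lineages is common to all four, as is any allele-specific expression. Differences between them must arise in library preparation, sequencing or calling.

Sampling is a sufficient explanation at these depths. In a triploid, an allele on one copy contributes about a third of the reads if the copies are equally expressed. The probability of missing it is two thirds raised to the read depth, about 1.2% at eleven reads and 0.2% at fifteen. Across many thousands of sites and four libraries, isolated dropouts are expected, and unequal expression or PCR duplication can make them commoner.

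The few neighbouring calls might suggest a deletion. However, nearby sites in a transcript share reads and low coverage, so they can drop out together. A true deletion would also remove the allele from the other three libraries.

That leaves one way for a real loss to appear unshared, which is that the other libraries also lack the allele but fall just below the calling depth. Summing allele counts across the four separates these cases. A sampling dropout will regain its missing allele, whereas a site with no such reads at good combined depth is really a shared loss.

The unshared calls are therefore most probably measurement error, specifically random allele dropout. Set them aside as planned, judging sharing from the read counts, and take the shared losses to DNA, which will distinguish genomic loss from allele silencing.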